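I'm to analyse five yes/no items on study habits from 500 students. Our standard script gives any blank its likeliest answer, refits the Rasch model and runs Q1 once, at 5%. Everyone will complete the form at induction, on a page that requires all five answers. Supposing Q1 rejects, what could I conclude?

Multiple testing isn't a concern, since there will be just one planned test. I do pause at a script that can put predictions into the data it then assesses. Best guesses vary less than real responses, and enough of them can make Q1 reject a true model, refitted or not.

For that to happen, though, some cells must actually be filled. This page accepts no incomplete forms and everyone will submit one, so the filling step will do nothing. Every count in Q1 will come from students' own answers.

I can run the script unchanged and treat a rejection as ordinary evidence against the Rasch model, with the usual 5% false alarm rate. I'd then inspect the items to locate the misfit.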